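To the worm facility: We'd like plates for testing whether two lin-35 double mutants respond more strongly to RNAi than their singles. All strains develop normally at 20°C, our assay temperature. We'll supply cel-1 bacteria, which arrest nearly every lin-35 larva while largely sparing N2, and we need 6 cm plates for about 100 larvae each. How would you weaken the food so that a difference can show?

Many synMuv B mutants arrest in the warm without RNAi, but yours grow well at the temperature you've chosen. Our concern is that you need to turn down an effect that is almost complete, yet comes from a feeble reagent. If an outcome has a tipping point, such a reagent may carry subjects only just past it, and the usable doses will be crowded near full strength.

Your lin-35 larvae are probably that close to escaping arrest. Our customary twofold dilutions could skip the useful range and make the doubles look no different from the singles.

As little as one volume of vector to two of cel-1 can drop lin-35 arrest to around 5%. This isn't well established across laboratories, so we'll first send pilot plates with density-matched mixtures containing 100%, 85%, 75%, 67% and 50% RNAi culture. Test lin-35, plus a double if you can, and tell us the strongest mixture giving roughly 5–20% arrest. Detecting an increase doesn't require half the worms to arrest. We'll then seed one batch at that ratio for all doubles and singles, with vector-only plates for each.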